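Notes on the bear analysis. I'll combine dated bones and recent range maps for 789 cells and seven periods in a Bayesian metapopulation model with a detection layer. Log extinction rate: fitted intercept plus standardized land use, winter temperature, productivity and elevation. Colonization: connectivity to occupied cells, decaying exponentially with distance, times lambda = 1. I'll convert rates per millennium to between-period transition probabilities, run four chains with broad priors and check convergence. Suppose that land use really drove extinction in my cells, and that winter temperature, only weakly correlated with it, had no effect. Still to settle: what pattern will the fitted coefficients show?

Fixing lambda at 1 deserves a look, because colonization and extinction trade off: a cell can appear continuously occupied either by persisting or by being lost and refilled. If lambda is too high, the model needs more extinction to match the records, and if it is too low, it needs less. However, lambda multiplies colonization everywhere by the same factor, and your free intercept on log extinction can absorb much of that adjustment. The slopes depend mainly on which cells lose bears, and when. Compensation is imperfect, so their magnitudes may shift, but erasing land use or creating a temperature effect would take a severe mismatch, such as transition probabilities saturating, or colonization errors that closely follow temperature. Nothing you describe points to that, and refitting at 0.5 and 2 would show the sensitivity.

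The records are another possible source of distortion, since bones are patchy evidence of presence while recent maps are nearly complete. Treating missing bones as absences would misdate losses, but your detection layer addresses this, provided that maps and bones have separate detection probabilities. Sparse bones should then mainly widen the intervals. A false temperature effect would require substantial unmodelled detection differences along the temperature gradient.

Temperature could also borrow some of the land-use signal if land use is measured imperfectly. With only a weak correlation between them and both in the model, that leakage should be small.

You should therefore expect a positive land-use coefficient, with a credible interval excluding zero if the effect is appreciable, and a winter temperature coefficient near zero, with an interval that probably spans it. Exponentiating the land-use coefficient gives the extinction rate ratio per standard deviation. Your supposition doesn't determine the productivity and elevation coefficients. The intercept and absolute turnover rates will be conditional on lambda, so interpret those more cautiously than the slopes.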